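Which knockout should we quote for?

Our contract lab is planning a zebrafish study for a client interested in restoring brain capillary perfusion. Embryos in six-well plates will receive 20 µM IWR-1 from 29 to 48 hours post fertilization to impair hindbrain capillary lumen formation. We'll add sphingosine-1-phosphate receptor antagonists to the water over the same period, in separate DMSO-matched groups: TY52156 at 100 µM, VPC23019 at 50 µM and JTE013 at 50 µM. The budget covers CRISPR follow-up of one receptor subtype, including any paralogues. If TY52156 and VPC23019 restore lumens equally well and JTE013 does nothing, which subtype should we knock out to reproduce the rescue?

The proposed readout is lumen recovery after bathing embryos in drugs, and the quote requires turning that into a gene. By their labels, TY52156 blocks S1PR3, VPC23019 blocks S1PR1 and S1PR3, and JTE013 blocks S1PR2. The overlap points neatly to S1PR3, but only if those mammalian selectivities hold in zebrafish at these doses.

That is the weak step. TY52156 has submicromolar affinity for its preferred receptor and only a finite margin over related subtypes. A 100 µM bath is roughly a thousand times that affinity. Uptake may lower the tissue concentration considerably, but exposure is unknown, so S1pr1 inhibition cannot be excluded. Equal rescue fits both compounds acting on S1pr1 just as well as both acting on S1pr3, and could simply reflect a ceiling in lumen scoring. No treatment in this panel separates those explanations.

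Other objections matter less. Matched DMSO accounts for the solvent, and rescue by two chemically different antagonists makes an unrelated off-target effect less attractive. The JTE013 result cannot eliminate S1pr2 without evidence of exposure, but supplies no reason to spend the budget there.

Biology must therefore break the tie. S1pr1 is the dominant endothelial subtype, is prominent in developing brain vessels, and regulates VE-cadherin junctions and vessel stabilization. Capillary connections must remodel those junctions to open a lumen. Excessive or premature S1pr1 activity during Wnt inhibition would explain both the defect and its reversal by antagonists. S1pr3 has a weaker claim on that process. Permanent loss could, however, disturb vessels in ways that nineteen hours of partial blockade does not.

Quote for s1pr1. I consider it more likely than s1pr3, although this rests on endothelial biology and the drug pattern does not prove it. Include knockout embryos without IWR-1, because vascular defects from the knockout itself risk masking rescue.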